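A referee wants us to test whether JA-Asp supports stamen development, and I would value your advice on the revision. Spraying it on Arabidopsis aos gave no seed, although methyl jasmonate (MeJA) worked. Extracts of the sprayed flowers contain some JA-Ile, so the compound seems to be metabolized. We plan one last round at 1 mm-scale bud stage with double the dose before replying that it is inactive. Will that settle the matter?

No, because another negative would still lack the essential control, which is rescue by JA-Ile applied exactly like JA-Asp. Sprayed JA-Ile generally leaves these mutants sterile, and doubling the dose is unlikely to help. Your extracts offer no reassurance, since whole flowers can hold wild-type amounts of JA-Ile without becoming fertile.

For the revision, set up three groups of six or more plants. Spray daily for two weeks with 500 µM JA-Ile, 0.1% Tween-20 alone, or 440 µM MeJA in separate housing. This check is worthwhile because the poor performance of conjugate sprays rests on little data.

If JA-Ile gives only an occasional silique, tell the referee that the assay cannot decide. Offer exploratory dosing within buds, or receptor binding using COI1 and several JAZ proteins.

If you achieve repeatable JA-Ile rescue, run JA-Asp alongside those three groups and report responders and siliques per plant. Include aos gh3.10 jar1, as your extracts already suggest conversion. Even then, describe a negative as lower activity or poorer delivery.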